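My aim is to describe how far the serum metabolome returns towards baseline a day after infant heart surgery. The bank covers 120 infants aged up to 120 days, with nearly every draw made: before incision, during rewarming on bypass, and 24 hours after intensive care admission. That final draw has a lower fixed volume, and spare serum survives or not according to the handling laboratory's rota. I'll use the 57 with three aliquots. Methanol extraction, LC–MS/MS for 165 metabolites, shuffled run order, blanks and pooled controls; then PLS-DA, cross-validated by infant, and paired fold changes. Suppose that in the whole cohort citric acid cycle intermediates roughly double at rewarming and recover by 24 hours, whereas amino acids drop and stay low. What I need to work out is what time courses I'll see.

Restricting the analysis to 57 of 120 infants would distort the time courses if having three aliquots depended on size, illness or survival. Here nearly every draw was made, the final volume is fixed, and spare serum survives according to a laboratory rota. That has no evident link to an infant's metabolic response, and it would need a strong one to hide a doubling. The restriction should mainly cost precision, widening confidence intervals by roughly 45%.

The smaller final draw could matter if it concentrated a tube additive, but serum tubes contain no liquid anticoagulant, and extracting equal serum volumes keeps the methanol ratio constant. Clotting releases some amino acids from cells, and heparin slows clotting in the bypass sample, but these effects are unlikely to reverse a broad, sustained fall. Citrate from blood products and dilution by the pump prime can alter circulating concentrations. They affect the explanation of the changes, but apply equally to the subset and the whole cohort. Shuffled run order keeps instrument drift from mimicking a time trend.

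The 57 infants should therefore reproduce the cohort's pattern. Citric acid cycle intermediates will rise to about twice baseline at rewarming and return to a paired ratio near one at 24 hours, while amino acids will fall and remain low. PLS-DA should distinguish rewarming from baseline, with the 24-hour samples still displaced by their amino acids, indicating partial recovery.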